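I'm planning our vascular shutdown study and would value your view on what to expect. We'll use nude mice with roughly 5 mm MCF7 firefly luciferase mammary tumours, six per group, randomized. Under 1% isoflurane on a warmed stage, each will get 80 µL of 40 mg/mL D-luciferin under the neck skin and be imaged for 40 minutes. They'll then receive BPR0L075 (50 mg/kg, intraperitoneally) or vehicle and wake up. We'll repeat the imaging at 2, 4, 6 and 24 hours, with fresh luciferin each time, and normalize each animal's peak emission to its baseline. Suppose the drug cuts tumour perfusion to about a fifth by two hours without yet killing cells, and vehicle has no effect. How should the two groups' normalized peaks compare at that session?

Light output depends on luciferin reaching the tumour, so with the cells still alive, the peak should broadly follow perfusion. Could leftover baseline luciferin hide the drop? That injection will be about 160 minutes old, and the signal typically halves every half hour or so after peaking. I'd estimate a few percent remains, and even poorly perfused tumours will have had time to clear much of it beforehand. That could nudge the readings upward, but it can't mask a fivefold fall in delivery.

At two hours, I'd expect vehicle animals near 1.0 and treated animals at roughly 0.2, probably peaking later. That is about 80% less light, reflecting vascular shutdown.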